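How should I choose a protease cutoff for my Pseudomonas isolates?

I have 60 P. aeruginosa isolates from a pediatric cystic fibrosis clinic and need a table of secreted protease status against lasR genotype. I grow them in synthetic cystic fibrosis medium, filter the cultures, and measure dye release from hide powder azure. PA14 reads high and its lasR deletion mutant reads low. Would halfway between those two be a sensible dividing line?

Change the substrate before choosing a cutoff. Some clinical lasR mutants read like their parents on hide powder, even though their casein and elastin activities are down by about two thirds or more. No dividing line can fix that, and good behavior in PA14 does not validate your other backgrounds. Base your table on casein and elastin as follows.

Start with identically grown replicate cultures, harvested at, say, 24 hours. Use medium to bring the filtrates to the same harvest OD600 equivalent, and avoid refreezing aliquots. Your controls are sterile medium, filtrate heated for 10 minutes at 95°C, and parent and lasR mutant pairs, ideally some of clinical origin.

For casein, put 30 µL on a 6 mm paper disk on skim milk agar. Leave it at 37°C for 16 hours, then record the clearing diameter minus 6 mm.

For elastin, mix 100 µL with 10 mg of Elastin-Congo Red in 900 µL of 100 mM Tris containing 1 mM CaCl₂ at pH 7.5. Shake at 37°C for 6 to 18 hours, keeping the time consistent. Spin, read the supernatant's A495, and subtract the blank.

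Run a wild-type dilution series in both assays to find the working range and obtain relative activities. Twice the halo does not mean twice the enzyme.

Now code the samples to conceal genotype, and put each cutoff in the gap between proficient and deficient controls, leaving room for scatter. Two retained activities mean intact. Two low activities mean reduced, however normal the hide value looks. Retest borderline or split isolates, and list lasting splits by substrate.

After decoding, examine mismatches for metallic colony sheen and low 3-oxo-C12-homoserine lactone, both of which point toward LasR deficiency. Keep mismatches that hold up, because alleles and regulons differ.

This advice rests on a small evidence base, and even these assays may miss some mutants. Comparing your hide values with the new calls will show how much the choice matters in your collection.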